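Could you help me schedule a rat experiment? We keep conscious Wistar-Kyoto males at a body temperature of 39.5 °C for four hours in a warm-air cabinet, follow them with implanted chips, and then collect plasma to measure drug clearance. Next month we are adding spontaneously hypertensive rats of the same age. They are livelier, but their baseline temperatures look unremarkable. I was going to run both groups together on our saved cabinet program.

Schedule a pilot first, because the saved program may overheat the new rats. Body temperature settles some distance above air temperature, and that distance can depend on strain. Among mice, C58/J need a chamber about 5 °C cooler than C57BL/6J to reach the same target, despite resting cooler. Normal baselines therefore offer little reassurance. Those figures cannot be assumed for rats, so check directly:

1. Agree on rat-specific stopping rules with your veterinarian, such as removal and cooling at 40.5 °C or any distress.
2. Take two or three hypertensive rats, chipped at least three days earlier, and begin several degrees below the saved program. This matters most.
3. Scan every five minutes until readings level off, then at least every twenty.
4. Increase by 0.5–1 °C only if they level off short of target. Decrease as the warmest nears 40 °C.
5. Keep the setting that holds every rat at 39–40 °C throughout, and cool gradually afterwards.

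If the settings differ, run the strains separately and report both. Otherwise, unequal heating could masquerade as a difference in clearance.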